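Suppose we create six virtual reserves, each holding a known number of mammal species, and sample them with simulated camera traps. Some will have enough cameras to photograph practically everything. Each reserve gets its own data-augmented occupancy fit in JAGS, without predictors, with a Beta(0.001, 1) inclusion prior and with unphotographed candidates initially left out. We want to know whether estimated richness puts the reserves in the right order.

A photographed species certainly belongs to its reserve. Each remaining candidate has an indicator w, equal to 0 or 1, so with n species photographed, every draw of richness is N = n + Σw.

Better coverage leaves fewer species to find, which suggests easier convergence. Yet in these fits the nearly complete surveys yield the worst R-hat values for N, and lengthening the run need not remove them. Dropping those fits would tend to drop the best-surveyed reserves.

The check follows from the formula. Setting every w to 0 starts every chain at N = n, the lowest possible value. A trustworthy distribution must be independent of that choice. Hence, when R-hat stays above 1.1, start another chain with every w at 1, discard the same burn-in, and tabulate N by chain. The chance of overlooking a mammal depends on community occupancy and detection, so check those parameters separately.

If they converge and all chains stay near n except for brief rises, rank the reserve using its richness distribution and show R-hat. If chains dwell at different totals or remember their starts, report that and leave the reserve unranked.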